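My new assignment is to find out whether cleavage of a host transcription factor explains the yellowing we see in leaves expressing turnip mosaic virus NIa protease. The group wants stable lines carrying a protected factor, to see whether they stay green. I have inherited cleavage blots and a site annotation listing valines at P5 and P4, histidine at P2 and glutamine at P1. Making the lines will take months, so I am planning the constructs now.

Most people would start by turning the P1 glutamine into alanine. But if that protein were still cut, yellow leaves could make me wrongly dismiss cleavage as the cause. Sliding the cut along the mutant, I find a plausible site one residue upstream, where the P5 valine serves as P4 and my alanine as a favorable P1′. I will therefore put alanine at both P2 and P1 and scan again. Evidence for this fix is thin, so I will confirm that fragments disappear in transient coexpression before starting any lines.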